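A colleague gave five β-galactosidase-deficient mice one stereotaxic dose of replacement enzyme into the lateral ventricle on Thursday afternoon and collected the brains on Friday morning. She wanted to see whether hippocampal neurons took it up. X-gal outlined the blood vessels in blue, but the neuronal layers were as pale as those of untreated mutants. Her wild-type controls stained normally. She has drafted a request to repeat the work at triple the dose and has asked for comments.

Neuronal activity lags well behind a ventricular injection, typically appearing in the hippocampus at around two days, after a first day of mostly perivascular staining. These brains were less than a day from dosing, so they look just as they might if delivery were working. She should keep the dose and repeat with collection at 48 hours, scoring neuronal layers apart from vessels. Because the onset is not precisely known, a few mice should be left for 72 to 96 hours. Friday's slides alone cannot justify more enzyme.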